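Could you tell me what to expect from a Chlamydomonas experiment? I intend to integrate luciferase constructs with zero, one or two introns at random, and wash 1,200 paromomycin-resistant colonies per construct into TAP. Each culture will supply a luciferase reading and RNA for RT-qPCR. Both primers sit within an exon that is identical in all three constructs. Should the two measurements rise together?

Unequal primer efficiency is the usual fear, but your amplicon is the same throughout. I would look instead at choosing cells for one property and then measuring another in bulk. Members lacking the second property dilute it, and whichever assay lies closer to its background loses the contrast first.

Resistant Chlamydomonas colonies are often mostly silent for the reporter, with anywhere from under 5% to about 80% expressing. At the low end, luciferase can climb with intron number while mRNA looks flat, probably because RT-qPCR tolerates dilution less well. You might then credit translation with what is really a gain in transcript. Support for this is limited and varies between labs, so find out where your strain stands.

Screen for activity before making RNA. Grow about 160 random colonies per construct in 200 µL TAP for three days, subtract the parent's luminescence and normalise to chlorophyll fluorescence. If positives are scarce, retest the top five per construct after expansion and extract from equal cell numbers of those. Check that mRNA now follows activity in the same cultures. Give the fraction expressing and the unselected pools' activity separately from this top-clone fold change.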